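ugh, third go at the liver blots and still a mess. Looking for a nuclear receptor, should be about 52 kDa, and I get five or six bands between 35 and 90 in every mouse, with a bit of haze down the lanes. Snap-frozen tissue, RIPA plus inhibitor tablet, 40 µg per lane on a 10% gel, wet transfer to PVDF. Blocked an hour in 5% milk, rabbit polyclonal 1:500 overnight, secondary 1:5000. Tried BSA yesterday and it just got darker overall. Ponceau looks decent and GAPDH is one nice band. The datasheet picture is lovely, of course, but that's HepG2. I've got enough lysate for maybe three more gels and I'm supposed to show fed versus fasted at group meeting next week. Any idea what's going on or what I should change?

My best bet is nonspecific binding from too much polyclonal, since Ponceau and GAPDH look fine and BSA made it darker. Liver is also rich in endogenous IgG, whose heavy chain runs near 50 kDa and can show up if your secondary cross-reacts.

Use one gel to troubleshoot, loading repeated 20 µg lanes and cutting it into strips:

- Try the primary at 1:2000 and 1:5000 in 5% milk, with secondary at 1:10,000 and four 10 minute TBST washes.
- Leave the primary off one strip. If bands remain, switch to a secondary cross-adsorbed against mouse.
- Include a positive control such as HepG2, plus knockout liver if you can borrow some. Size and brightness won't identify your band, since a scarce receptor can be fainter than a cross-reacting protein, so look for the one missing from the knockout.

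If dilution fades everything equally, change to a knockout-validated monoclonal, and check that it recognises mouse. I'd look for one today, given your deadline. If you have tissue left, a nuclear extract will enrich the receptor and remove much of the background.

Save the other two gels for fed versus fasted, and normalise to Ponceau, since liver GAPDH can shift with feeding. As a backup for group meeting, qPCR of the receptor and a couple of its targets would give you something solid to show.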